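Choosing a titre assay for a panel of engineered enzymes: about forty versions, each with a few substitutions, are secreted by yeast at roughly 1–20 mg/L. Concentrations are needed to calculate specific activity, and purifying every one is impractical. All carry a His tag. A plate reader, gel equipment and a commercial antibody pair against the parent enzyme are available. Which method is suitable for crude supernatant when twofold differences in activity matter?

I would use a quantitative anti-His western blot, with fluorescent detection if you have access to an imager. The tag is common to every variant, whereas substitutions can weaken binding by the commercial antibodies, making a variant look scarce and therefore falsely active. A blot also separates full-length enzyme from fragments, and with replication it can resolve twofold differences.

- Purify the parent once, quantify it by A280, and dilute it in empty-vector supernatant as your standard.
- Run five standards on every gel, starting with about 2 to 50 ng per lane, and establish the linear range.
- Your samples contain 1 to 20 ng/µL, so load the equivalent of 2 and 8 µL, reduced and denatured, and use the bands within that range.
- Test two or three independent cultures, measuring activity on the same harvests, and include one shared parent supernatant on every gel.
- If glycosylation smears the bands, treat samples and standards with Endo H or PNGase F.

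Pilot this with the parent and a few variants, aiming for replicate CVs of about 20% or better. Camera-based chemiluminescence also works if nothing saturates, but avoid film.

A competitive His-tag ELISA is the better choice if you will screen repeatedly or lack an imager. Neutralize the supernatants and check spike recovery, bearing in mind that tagged fragments count too. The commercial sandwich pair offers better precision, but against a parent standard it could misread a variant by more than the twofold you care about. This can happen even when dilution curves are parallel and each antibody alone binds the variant normally, possibly because capture alters the detection epitope. I would rely on it only for variants where it agrees with a tag-based measurement, or that have their own purified standard.

Finally, purify the best three to five variants and the parent on nickel spin columns and repeat the specific activity measurement using A280. Exchange the medium into binding buffer at pH 7.5 to 8 first, because acidic yeast medium binds poorly. This also catches false winners caused by tag clipping, which leaves active enzyme that the blot cannot see.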